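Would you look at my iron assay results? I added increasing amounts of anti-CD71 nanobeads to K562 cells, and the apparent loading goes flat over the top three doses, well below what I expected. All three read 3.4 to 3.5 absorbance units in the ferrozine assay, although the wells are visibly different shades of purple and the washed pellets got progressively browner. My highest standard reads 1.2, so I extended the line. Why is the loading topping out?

The plateau is almost certainly your plate reader's ceiling. At 3.4 to 3.5 absorbance units, less than 0.1% of the light gets through, so darker wells all read alike. The different purples and browner pellets suggest loading is still rising. Discard those three values, along with any others extrapolated above your 1.2 standard.

For the rerun, I would do the following:

1. Check the existing wells first if they are still fresh. Dilute portions 1:5 and 1:20 in reagent blank and read at 562 nm with the same well volume as your standards. If the three doses separate, you have confirmed the cause.

2. Get your final numbers by diluting the digest before adding reagent, since very high iron can also exhaust the ferrozine. Try 1:5, 1:20 and 1:50 in blank digestion mix, with standards in the same matrix. Use readings between about 0.1 and 1.0, and look for two dilutions that agree within 10 to 15% after correction.

3. Include unlabelled K562 cells to subtract their own iron, and take a cell-free tube of the top bead dose through the washes. Beads that sediment by themselves can brown a pellet and inflate apparent loading.

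4. Count cells after the final wash and report picograms of iron per cell, because losses can differ between doses.

If the values are still low once on scale, digest a known amount of bead stock alongside the samples. Poor recovery suggests incomplete dissolution, so extend the heated acid step until no brown material remains. Also check that the ascorbate is fresh and the final pH is about 4 to 6. Only if recovery is good and the curve still flattens would I conclude that you are saturating the accessible CD71.

If you have no digest left and must repeat the labelling, digest about a tenth as many cells at the top doses and keep the remainder frozen as a backup.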